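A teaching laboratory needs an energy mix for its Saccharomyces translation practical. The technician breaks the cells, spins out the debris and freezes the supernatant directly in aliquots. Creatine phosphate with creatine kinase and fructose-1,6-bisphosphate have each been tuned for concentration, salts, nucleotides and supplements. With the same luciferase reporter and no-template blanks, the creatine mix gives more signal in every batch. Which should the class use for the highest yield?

These signals reflect how well each source sustains ATP for translation. Fructose-1,6-bisphosphate works through the lysate's glycolysis, so it can lose unfairly after gel filtration or dialysis, which probably strips out small molecules that the pathway needs. Here the supernatant went straight into the freezer with its small molecules still present. Both mixes were also tuned and measured alike, so the ranking can be read as it stands. The class should use creatine phosphate with creatine kinase, and there is no reason to remake the lysate.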